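Does a reagent stop at its assigned job? Chemists link two amino acid derivatives through a sulfamide by heating with base. Long heating can also scramble their handedness, probably because base removes additional protons, giving isomers of identical mass.

Likewise, hydrochloric acid used to strip a protecting group from a very electron-rich ring can replace the ring's bromine with chlorine, probably by reversing bromination. Proton NMR can miss the impostor. Both treatments reach a second site, and a routine check overlooks it.

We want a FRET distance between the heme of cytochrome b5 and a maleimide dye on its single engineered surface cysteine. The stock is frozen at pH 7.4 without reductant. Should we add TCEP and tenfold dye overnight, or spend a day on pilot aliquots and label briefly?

Long exposure to excess reagent lets slower reactions accumulate.

- Base or acid corresponds to maleimide.
- The second site corresponds to lysines.
- Mass or NMR corresponds to fluorescence, which accepts misplaced dye and yields a false distance.

Run the pilots. This cysteine can form a disulfide dimer that resists TCEP, so try 10 mM DTT for 30 minutes and confirm monomer on a nonreducing gel. Desalt thoroughly, then immediately add fivefold dye for two hours. Lysine-labeled b5 can still respond in binding assays, so verify the site by peptide mapping.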